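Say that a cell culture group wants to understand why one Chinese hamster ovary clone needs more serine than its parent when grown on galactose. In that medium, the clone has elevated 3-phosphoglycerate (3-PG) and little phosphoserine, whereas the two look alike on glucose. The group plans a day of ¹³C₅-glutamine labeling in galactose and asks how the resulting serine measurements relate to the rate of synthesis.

The detail that matters is that label must travel from glutamine to 3-PG before it can report on this pathway, and in galactose-grown cells little may arrive.

Define F as M+3 divided by the sum of M+0 through M+3, after natural-abundance correction. For a serine pool Q made at rate v, early labeling follows approximately

F(serine) ≈ (v/Q) × t × mean F(3-PG).

Weak precursor labeling thus gives a weak signal, and unequal precursor labeling can mimic a difference in synthesis.

A short glucose pulse can strengthen precursor labeling even where growth on glucose hides a defect. It is untested for this clone, so check it first. Spike a piloted dose of [U-¹³C₆]glucose into the galactose cultures, and measure pools and labeling in both lines unpulsed and at 10 and 30 minutes.

If 3-PG labeling is poor or unequal, alter the dose or time. If pool differences fade or conflict with labeling, try briefer pulses or glutamine. If 3-PG labels strongly and equally, and phosphoserine and serine labeling agree with the unpulsed pools, use the pulse to compare clone and parent.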